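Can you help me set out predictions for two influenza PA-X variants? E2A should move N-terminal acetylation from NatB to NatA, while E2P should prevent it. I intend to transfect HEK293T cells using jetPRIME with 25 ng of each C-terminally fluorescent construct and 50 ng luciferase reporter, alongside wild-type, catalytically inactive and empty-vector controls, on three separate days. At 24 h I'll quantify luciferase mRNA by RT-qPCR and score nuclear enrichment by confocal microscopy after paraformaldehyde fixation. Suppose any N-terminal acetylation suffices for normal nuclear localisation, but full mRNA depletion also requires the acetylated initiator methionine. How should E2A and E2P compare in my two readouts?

The predictions follow from how each N terminus is processed. Wild-type PA-X begins Met-Glu, so it keeps its initiator methionine, which NatB acetylates. In E2A, methionine aminopeptidase removes that methionine and NatA acetylates the exposed alanine. E2P also loses its methionine, but the exposed proline remains unacetylated. Thus E2A meets the stated condition for localisation, while neither variant meets the condition for full depletion.

One concern is that active PA-X can suppress its own expression, making weaker variants more abundant and brighter. This could narrow the differences in depletion, but feedback of that kind is unlikely to erase them, since the extra protein depends on shutoff remaining weaker. Background-corrected nuclear-to-cytoplasmic ratios should largely remove brightness from the localisation comparison. The fluorescent tag could also influence distribution, but it is shared by all constructs and leaves N-terminal processing intact, so it is unlikely to create a difference between variants.

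E2A should therefore show nuclear enrichment like wild type, whereas E2P should be less enriched, assuming the unacetylated protein has no equivalent route to accumulation. Both should leave more luciferase mRNA than wild type, with the inactive enzyme near empty vector. Either may retain partial activity, and E2P could be weaker because it is also mislocalised, but the premise does not fix their order. The variants should separate by microscopy while both appear impaired by RT-qPCR, with E2A showing that normal nuclear localisation is insufficient for full depletion.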